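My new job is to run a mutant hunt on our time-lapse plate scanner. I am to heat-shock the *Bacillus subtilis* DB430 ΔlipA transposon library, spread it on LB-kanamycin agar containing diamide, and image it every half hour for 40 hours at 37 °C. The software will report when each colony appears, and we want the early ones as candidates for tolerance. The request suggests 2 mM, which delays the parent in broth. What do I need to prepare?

Colonies on these plates appear only at diamide levels far below what the unshocked parent outgrows in broth. At 400 µM, a fifth of the suggested dose, the heat-shocked library forms none within 40 hours. Frequent imaging won't change that, so following the request would give me pictures of bare agar and no appearance times.

My first scanner run therefore has to be a dose series. I'll load fresh LB-kanamycin plates with 0, 100, 200 and 400 µM diamide, all spread with the real library after the real heat shock, at the density I mean to screen. Then I'll examine the frames from 16, 24 and 40 hours.

I need the later frames because, at 100 µM, poorly tolerant satellites start showing after about 16 hours, and the software would log them too. I expect single colonies at 200 µM. If my plates jump from crowded to blank, I'll try doses in between, and if the control is blank, I'll fix viability. When I have a dose that leaves sparse, discrete colonies, I'll fill the scanner with plates at that dose and retest every pick in broth.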